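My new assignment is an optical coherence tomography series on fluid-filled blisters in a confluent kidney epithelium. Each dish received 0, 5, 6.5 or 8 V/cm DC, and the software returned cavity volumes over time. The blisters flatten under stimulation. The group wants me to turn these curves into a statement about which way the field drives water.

These curves arise from transport plus whatever escapes as the field makes the sheet crawl, probably straining each blister's rim. Migration can reverse the sign, whatever instrument measures volume. I therefore need new runs with the PI3K inhibitor LY294002, titrated from about 25 µM to stall movement at each field. I will track the neighboring cells, keep only blisters with sham-level motion, and compare them with drug-treated shams. I expect filling. Evidence is limited to one cell line and inhibitor, so I will check that flattening turns to swelling as speed falls.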